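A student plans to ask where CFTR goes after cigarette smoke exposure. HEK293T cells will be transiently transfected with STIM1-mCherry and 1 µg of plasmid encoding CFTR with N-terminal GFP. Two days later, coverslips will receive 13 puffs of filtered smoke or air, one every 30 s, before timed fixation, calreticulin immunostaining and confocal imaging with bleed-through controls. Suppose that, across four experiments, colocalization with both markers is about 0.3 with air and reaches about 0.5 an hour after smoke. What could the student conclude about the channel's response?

My first question is whether tagged, overexpressed CFTR could produce a response that the native channel lacks. CFTR folds inefficiently, so transient expression will leave a sizeable pool in the endoplasmic reticulum (ER), which probably contributes to the 0.3 baseline. But N-terminal GFP generally preserves channel function and surface delivery, and it leaves the C-terminal PDZ-binding motif free. The air controls also carry the same tag and expression load. To explain the rise, the construct would have to create a smoke-specific response, whereas smoke is already known to remove native CFTR from the airway cell surface. I can see expression level changing the size of the shift, but it is unlikely to invent it.

Next I wonder whether the markers could be moving instead. Smoke can disturb calcium stores, and STIM1 clusters when those stores empty. That would worry me if STIM1 were the only marker, but calreticulin is a luminal protein that does not share this behaviour, and it gives the same increase. Filtering removes most of the fluorescent tar, and bleed-through is controlled, so stray signal is also a poor explanation.

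Finally, I ask how much overlap can say about the route. GFP marks every copy of the channel, and confocal imaging cannot separate ER membrane from vesicles lying against it. An hour is short for new synthesis alone to raise overlap this much, so redistribution of existing protein seems likelier. This limits the mechanistic detail without undoing the change in location.

I would conclude that, within an hour, smoke shifts the distribution of GFP-CFTR towards the ER in HEK293T cells, as shown by increased colocalization with two markers. The values of 0.3 and 0.5 are overlap scores and should not be read as percentages of channels in the ER. Showing that surface channels actually enter the ER would be a separate experiment.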